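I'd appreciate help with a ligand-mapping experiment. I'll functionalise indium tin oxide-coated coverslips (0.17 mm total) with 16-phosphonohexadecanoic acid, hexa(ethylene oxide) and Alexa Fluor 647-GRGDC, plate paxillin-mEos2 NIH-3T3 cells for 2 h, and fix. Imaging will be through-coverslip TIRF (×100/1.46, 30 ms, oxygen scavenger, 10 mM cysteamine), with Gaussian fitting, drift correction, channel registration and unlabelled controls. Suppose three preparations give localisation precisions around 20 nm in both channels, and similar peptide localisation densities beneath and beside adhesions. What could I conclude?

Let's begin with the photons. Indium tin oxide can absorb light and quench nearby dyes, but a thin coating transmits most visible light, and our linker holds the dye roughly a few nanometres away. Any loss is already included in the 20 nm precision, which is ample for adhesions hundreds of nanometres wide and micrometres long.

Could something else produce an even map? Substrate or cell background could, but our unlabelled controls measure that. Alexa Fluor 647 also blinks repeatedly, so we are counting events rather than peptides. That factor should largely cancel between neighbouring regions under the same fixed cell, where illumination is similar and cysteamine can diffuse in. To hide a twofold enrichment, detection would have to halve specifically at adhesions, which seems unlikely.

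What would we see if cells neither gathered ligand nor selected richer patches? We would see just this, as expected for peptides anchored to a monolayer.

With low control backgrounds, we can conclude that the surface supports two-colour localisation at about 20 nm precision, and that adhesions at 2 h show no detectable enrichment or depletion of labelled peptide. This is a relative density comparison, which does not give absolute ligand spacing or identify the integrin-bound peptides.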